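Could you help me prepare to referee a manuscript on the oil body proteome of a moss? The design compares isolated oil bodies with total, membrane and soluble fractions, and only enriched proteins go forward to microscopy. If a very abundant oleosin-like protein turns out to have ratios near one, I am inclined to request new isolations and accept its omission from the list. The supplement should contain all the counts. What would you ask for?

Check the supplement first. Lobosphaera incisa's major droplet protein is abundant but unenriched, perhaps through contaminants diluting the droplet fraction and coat protein reaching the controls. Its fusion nevertheless targets droplets in tobacco pollen tubes, so an enrichment requirement loses a real candidate.

Look for enrichment of other expected oil body proteins and depletion of chloroplast and cytosolic markers. Request new isolations if nothing separates. If those markers do separate, accept the preparation, allow no cutoff based on the oleosin-like protein, and ask the authors to test it and other highly abundant candidates as fusions against a neutral lipid stain.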